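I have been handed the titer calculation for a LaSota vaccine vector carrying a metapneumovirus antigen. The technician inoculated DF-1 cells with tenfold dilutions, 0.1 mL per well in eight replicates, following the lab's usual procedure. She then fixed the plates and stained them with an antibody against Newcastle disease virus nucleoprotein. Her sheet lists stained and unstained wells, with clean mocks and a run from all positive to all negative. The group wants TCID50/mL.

Most people would put her counts straight into the endpoint formula, and I only need to ask whether those counts could have missed infected wells.

That happens with LaSota when wells are judged by cell damage. DF-1 can look untouched, and HEK293 may show only occasional rounding with a vaccine construct, however well a GFP reporter performs. If these were visual damage scores, I would repeat the assay on adherent Vero cells in VP-SFM and look for aggregates and a disrupted monolayer.

But she stained for nucleoprotein. An infected cell binds the antibody even when its shape is normal, so faint damage cannot hide a positive well. I have no reason to change cells.

I will therefore calculate as usual, with log10(TCID50/mL) = x + d(S − 0.5) − log10(V). My x is the log10 reciprocal of the last fully stained dilution, and S adds the stained fractions from that dilution onward, including its own. With d at 1 and V at 0.1 mL, this reduces to x + S + 0.5. I will report it as an immunostaining titer on DF-1.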